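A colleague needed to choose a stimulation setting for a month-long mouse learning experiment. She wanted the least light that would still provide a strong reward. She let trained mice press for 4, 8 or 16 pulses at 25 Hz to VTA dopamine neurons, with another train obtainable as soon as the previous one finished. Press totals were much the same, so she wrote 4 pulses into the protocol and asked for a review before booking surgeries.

These totals cannot yet justify 4 pulses. With continuous access, weak and strong trains can both keep mice pressing at their physical limit. The chosen reward might then fail once the learning task introduces pauses.

She should retest without cues, leaving the lever inactive for 1 s after train offset. Short trains may then lose their hold while long ones sustain pressing. For each train, she should run a session of 10-minute blocks at 0, 1, 3, 10 and 0 s, looking for recovery at the end. She should square-root the last five minutes' press counts, test the within-mouse interaction of train and delay, and verify that presses during light do not explain it. She can then choose the shortest train that holds up.

Results vary between labs, with 3 s enough to suppress some mice and 20 s manageable for trained rats. She should shorten the delay if everything collapses and lengthen it if nothing drops. Requiring 5–10 presses also deserves a pilot, though its support concerns frequency in rats.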